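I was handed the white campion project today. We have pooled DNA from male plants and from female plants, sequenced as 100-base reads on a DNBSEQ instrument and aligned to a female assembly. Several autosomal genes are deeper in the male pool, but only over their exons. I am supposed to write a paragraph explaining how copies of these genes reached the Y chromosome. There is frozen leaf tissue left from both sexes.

Retrotransposition is tempting, but whole genes could leave this pattern too. If their introns have diverged on the Y, those short reads won't align, and I'll see only the conserved exons. I need long reads from both sexes. With a genomic aligner, male excess continuing through variant-rich introns would indicate complete copies. That alignment can miss retrocopies, so I'll separately run candidate reads, including clipped and unmapped ones, through splice-aware GMAP and look for directly joined exons. Until then, my paragraph will say that the exons are amplified and either origin is possible.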